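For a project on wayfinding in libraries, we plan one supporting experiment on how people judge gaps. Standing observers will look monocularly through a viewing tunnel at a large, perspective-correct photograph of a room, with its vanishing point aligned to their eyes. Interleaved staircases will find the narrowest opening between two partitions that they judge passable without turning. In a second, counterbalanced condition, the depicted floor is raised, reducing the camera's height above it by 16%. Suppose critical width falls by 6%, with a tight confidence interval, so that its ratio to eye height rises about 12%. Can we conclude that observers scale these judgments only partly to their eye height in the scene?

Let's start with the geometry. The horizon cuts the partitions at camera height, so the picture specifies gap width in units of that height. If observers use a fixed ratio, lowering the height by 16% should lower critical width by 16%. We see 6%, and 0.94 divided by 0.84 gives the 12% rise. That rise restates the same result, using the camera's height as the denominator.

Our staircases, though, record only the width at which answers switch from yes to no. That depends both on the eye height observers perceive and on how strongly they scale to it. Partial scaling to a fully perceived 16% change would give our result. So would complete scaling to an eye height that seemed to fall by just 6%.

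Can we exclude the second account? The tight interval deals with noise, counterbalancing with simple order effects, and interleaving with anticipation of the staircase. Monocular viewing through a tunnel removes disparity and the picture's frame, weakening the impression of flatness. Aligning the vanishing point makes the geometry correct, but none of these establishes where observers take the horizon and ground to be. They still stand on a real floor at their usual height, and may partly treat the raised floor as a platform above it. The horizon in a room is also implicit, and perceived eye level can shift with the visible layout. If it moves upward when the floor rises, the effective reduction is smaller than we intended. Either effect could be consistent across observers and leave our interval just as tight.

To separate the accounts, we would need an independent measure in both displays, such as judged eye height above the depicted floor. For a supporting experiment, we can simply report that raising the floor reduced critical width by 6%, less than the geometric prediction. Concluding that observers scale only partly would carry a substantial risk of mistaking a partly effective manipulation for partial reliance on eye height.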